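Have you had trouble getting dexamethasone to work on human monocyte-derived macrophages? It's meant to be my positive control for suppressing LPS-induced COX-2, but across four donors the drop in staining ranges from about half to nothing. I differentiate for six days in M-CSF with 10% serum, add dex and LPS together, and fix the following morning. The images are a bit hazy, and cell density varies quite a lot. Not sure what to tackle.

I'd tackle the readout first. Dex normally suppresses COX-2 well in these cells, and haze and uneven density could hide that.

1. Replate on day six at about 40,000 cells per well of a 96-well imaging plate, and rest overnight.

2. Block Fc receptors with human IgG, titrate the antibody and measure background-subtracted intensity per cell, including unstimulated and secondary-only controls.

3. Give fresh 100 nM dex an hour before 10 ng/ml LPS, and fix six hours later.

4. Blot parallel wells from two donors. If only the blot shows suppression, imaging is the problem. If neither does despite good induction, titrate new dex up to 1 µM and try charcoal-stripped serum for the final day.

Some donor variation will remain, so normalise to each donor's LPS-only wells.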